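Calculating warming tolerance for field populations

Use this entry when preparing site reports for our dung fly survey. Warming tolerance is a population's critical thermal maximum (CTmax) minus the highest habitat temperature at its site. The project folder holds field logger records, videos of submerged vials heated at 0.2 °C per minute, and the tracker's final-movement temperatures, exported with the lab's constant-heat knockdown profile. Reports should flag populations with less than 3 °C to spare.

The constant-heat profile carries a noise threshold unvalidated for ramps. Even if it scores static knockdown early, it may inflate CTmax and hide vulnerable populations.

1. Reset the threshold using dead flies filmed throughout a ramp, because warming water probably adds false detections.
2. Review endpoints long after activity collapses, because a 15-minute delay adds 3 °C, our entire margin.
3. Calculate automated minus hand-scored CTmax for a subset of every population, because evidence for this bias is too limited for a standard correction.
4. Label unchecked margins as possibly overstated, so nobody assumes safety.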